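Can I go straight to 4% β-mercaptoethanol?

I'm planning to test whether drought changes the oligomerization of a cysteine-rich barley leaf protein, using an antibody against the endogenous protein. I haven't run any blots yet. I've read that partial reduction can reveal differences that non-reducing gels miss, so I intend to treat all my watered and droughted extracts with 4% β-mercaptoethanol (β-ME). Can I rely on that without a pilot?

No. Partial reduction is for samples that all run entirely as oligomers without reductant, and you don't yet know whether yours do. The masking is known for overexpressed FLAG-GS3 in one pair of rice genotypes, and isn't established for other proteins or native expression levels. Your protein might already give a readable mixture, or 4% might turn all of it into monomer.

Run this pilot on both watered and droughted leaves:

1. Divide each sample, and extract one half with N-ethylmaleimide (NEM) to block free thiols and the other without. Try the amounts used for E. coli preparations, which are 100 mM during lysis and 50 mM in washes, at pH 7.5. Keep glutathione and other reductants out of the buffer.
2. Clear away leftover NEM, since it uses up β-ME.
3. Prepare each extract at 0 and 4% final β-ME, holding protein concentration, time and temperature constant. Don't count on oligomers surviving a boil in it.
4. Separate them by 10% SDS-PAGE. β-ME spreads sideways, so leave a gap beside the non-reduced lanes. Transfer everything, including the wells.

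If NEM gives you more monomer, use it from then on. If the blocked lanes without β-ME show monomer alongside larger forms, an ordinary non-reducing gel is your assay.

If those lanes are all oligomer, their likeness doesn't rule out a drought effect, and you should turn to the 4% lanes. Keep that dose if both monomer and oligomer are visible. Go lower if you see only monomer, and higher if you see only oligomer. Signal that never moves should make you suspect aggregation.

For the real experiment, use independent extracts matched for target abundance and loading, and give them all exactly the same chosen treatment. Score each lane as oligomer/(monomer + dimer + oligomer), and if you used β-ME, report the score as oligomer remaining after that treatment.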